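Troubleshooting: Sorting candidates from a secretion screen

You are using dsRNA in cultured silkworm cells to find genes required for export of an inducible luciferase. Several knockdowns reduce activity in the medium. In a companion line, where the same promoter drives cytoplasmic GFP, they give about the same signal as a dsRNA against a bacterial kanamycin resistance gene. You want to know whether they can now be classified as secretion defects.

Possible problem: The reference dsRNA could be depressing expression through a short match to a silkworm transcript. Knockdowns that merely make less luciferase would then look normal in the GFP test. With a reference at fraction c of neutral and an allowed drop t, losses as large as 1 − c(1 − t) pass. A hypothetical c of 0.75 widens a 20% allowance to 40%. Support for this concern is limited and comes from fly cells, so establish whether it applies to yours.

Diagnosis: The second step is the decisive one.

1. Scan both reference strands against the silkworm transcriptome for 19-nucleotide matches. Favor controls without any.
2. Run mock-treated wells, the reference and an unrelated control dsRNA together, with equal induction and matched dsRNA doses. Include all three on future plates. Repeating the reference alone cannot uncover its bias.
3. Record GFP intensity per cell along with percent positive, which can conceal moderate dimming. Use independent experiments to obtain each control-to-mock ratio and its confidence interval.

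Remedy: Act on the pattern you find.

- When all three agree well within your allowance, keep the existing analysis.
- When both dsRNAs reduce the signal equally, suspect a general response to dsRNA and continue using dose-matched controls.
- When just one is low, replace it. If it is your original reference, multiply each candidate-to-reference ratio by c for an interim estimate. Repeat the GFP and secretion assays on retained candidates with a validated control, since an off-target could disturb both.

Verification: Reduce the inducer stepwise to find how much expression loss alone would score as poor secretion, and set a smaller allowance. Reproduce each hit with a non-overlapping dsRNA and rank by remaining GFP change. Classifications should survive a switch between clean controls. Any report written before these checks should name the reference dsRNA and say that its neutrality is unverified.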